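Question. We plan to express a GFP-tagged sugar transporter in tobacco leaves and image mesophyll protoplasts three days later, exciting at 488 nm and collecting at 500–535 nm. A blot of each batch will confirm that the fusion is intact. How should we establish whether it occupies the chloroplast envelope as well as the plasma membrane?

Model answer. Cleaved GFP could mislead, but the blot covers that. The weakness is that one band of light must identify one molecule in pigmented material, where anything else active in that band gets counted too. Bacterial spores almost lacking dipicolinic acid can seem full of it, because something unidentified absorbs the same ultraviolet wavelength.

Here the other contributor is the chloroplast, which could give the transporter a false second location. Its autofluorescence can form a green outline, so neither a ring nor chlorophyll's red emission peak proves that GFP is present.

Image GFP-free protoplasts at identical settings, then compare fluorescence lifetimes at the rim, the chloroplast interior and the labelled plasma membrane. GFP typically gives 2–3 ns, and the background usually less. Assign the transporter to the envelope only if the rim has GFP's lifetime and markers distinguish it from adjacent membranes.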